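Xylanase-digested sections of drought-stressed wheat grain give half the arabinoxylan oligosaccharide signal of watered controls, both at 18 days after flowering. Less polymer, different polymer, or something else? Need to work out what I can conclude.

For now, I can only conclude that drought-stressed sections give less detectable xylanase product. That signal depends on how much arabinoxylan is present, how well it digests and how well the fragments ionise.

My first suspect is developmental stage. Drought usually speeds maturation, so at 18 days these grains may have older walls, with different substitution and more ferulate cross-linking. I'll compare grain water content and dry weight, then include watered grain from about 22 and 26 days, if available. Next comes ion suppression, since drought changes sugars and salts. A real drop in polymer is possible, but needs independent evidence.

The quickest check is in my existing spectra. I'll compare the same tissues per unit area, sum sodium and potassium adducts, and see whether the difference survives without total ion current normalisation. Young wheat arabinoxylan is heavily acetylated, so I'll also count any partner peaks at steps of 42 Da. A shift towards longer fragments would suggest heavier substitution or incomplete digestion, while uniform halving could mean amount, access or suppression.

For the next run, I'll mount both treatments on each slide, using at least three plants each, wash out soluble sugars with 70 to 80% ethanol, and include no-enzyme sections. Spraying a standard such as maltoheptaose with the matrix will test ionisation, provided its mass is clear in unspiked tissue. If it also halves, suppression is the likely explanation and I should normalise to it.

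If the gap remains, I'll measure arabinose and xylose after acid hydrolysis of dissected endosperm (2 M TFA, 121 °C, one hour), correcting for arabinogalactan. I need results both per grain and per milligram, because reduced starch filling concentrates wall material. Lower totals would mean less polymer, and a changed arabinose to xylose ratio would mean different polymer. If both match, poorer access is likely, especially if mild alkali before digestion closes the gap.

Until then, my wording is "lower xylanase-released oligosaccharide signal at 18 days after flowering".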